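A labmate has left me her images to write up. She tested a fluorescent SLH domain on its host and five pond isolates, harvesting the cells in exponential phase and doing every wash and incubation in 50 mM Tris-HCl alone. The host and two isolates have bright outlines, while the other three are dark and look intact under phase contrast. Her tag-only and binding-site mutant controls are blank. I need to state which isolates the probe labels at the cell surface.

Can I trust the dark ones? They would be unresolved if the cells had met EDTA, which can strip lipopolysaccharide or disrupt an S-layer and take a surface ligand with it. These cells saw only Tris, so she has already measured the untreated surfaces I am asked about. The bright host shows that the probe works, and the blank controls support the positives. I'll write it up as it stands, with two isolates labeled and three showing no detectable surface binding under these conditions.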